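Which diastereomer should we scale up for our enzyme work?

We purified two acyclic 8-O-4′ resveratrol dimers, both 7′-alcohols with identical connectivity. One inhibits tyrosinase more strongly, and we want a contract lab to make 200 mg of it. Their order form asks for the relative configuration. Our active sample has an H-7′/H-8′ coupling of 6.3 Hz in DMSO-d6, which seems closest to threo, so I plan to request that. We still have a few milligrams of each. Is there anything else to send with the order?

Ordering on that coupling could buy you 200 mg of the weaker inhibitor. The familiar ranges of 7–9 Hz for threo and 3–4 Hz for erythro come from neolignans, mainly in chloroform. In DMSO-d6, both forms of your dimer give slightly more than 6 Hz, so erythro readily passes for threo. Rotation about the C-7′–C-8′ bond may average the coupling, although that is unproven. ROE data will not resolve the question.

Do the following before you order.

1. Record carbon spectra of both the stronger and the weaker inhibitor in DMSO-d6 under identical conditions. You need to resolve a few tenths of a ppm.

2. Identify C-7′ and C-8′ through HSQC and HMBC. For these alcohols, look near 76 and 84 ppm, respectively.

3. Compare the two samples. The one with both carbons at higher shift, usually by 0.5–1 ppm, is provisionally threo. This comparison is the main basis for your order.

4. Remove the DMSO and record both proton spectra in acetone-d6. Here the couplings separate, to around 7 Hz for threo and just under 6 Hz for erythro. Take them from the H-8′ doublet, because H-7′ may carry an extra hydroxyl splitting of about 5 Hz.

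5. Confirm that the higher carbon shifts and the larger acetone coupling belong to the same sample. If they do not, the assignment remains tentative, and I would hold the order.

Send the contractor your spectra and ask them to match your active sample in the same solvent. Erythro carbons in acetone can appear beyond threo carbons in DMSO, so a comparison across solvents could approve the wrong batch.

These labels are supported by consistency with earlier NMR assignments rather than crystal structures. They also give only relative configuration, so they will not tell you which enantiomer inhibits your enzyme.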